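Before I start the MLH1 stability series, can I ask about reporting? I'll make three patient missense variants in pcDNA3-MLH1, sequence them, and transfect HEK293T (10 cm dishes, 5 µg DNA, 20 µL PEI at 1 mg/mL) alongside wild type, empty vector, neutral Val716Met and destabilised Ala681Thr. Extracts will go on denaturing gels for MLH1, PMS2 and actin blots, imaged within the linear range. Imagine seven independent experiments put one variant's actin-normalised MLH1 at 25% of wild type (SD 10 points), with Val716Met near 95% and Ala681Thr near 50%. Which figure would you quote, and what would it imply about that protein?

It helps to follow one of your MLH1 molecules from the ribosome. It is made from a strong promoter in a cell with essentially no endogenous MLH1, and within minutes it either folds or lingers with chaperones. Over the following hours, molecules that keep unfolding are preferentially degraded. Your harvest captures the balance between production and removal.

Would it suffer for lack of a partner? Without cotransfected PMS2, most overexpressed MLH1 will be unpaired. However, the dependence runs mainly the other way: PMS2 needs MLH1, while MLH1 accumulates well alone. With Val716Met at 95% and Ala681Thr at 50%, your system would also be showing that it separates neutral from destabilised protein.

The molecule might instead be scarce because fewer cells received plasmid, which actin cannot reveal. That would require a consistent fourfold delivery deficit across seven experiments. Ordinary transfection scatter won't do that, and using more than one plasmid preparation covers a bad batch.

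Finally, at lysis, a misfolded molecule could be cleaved or lost into the pellet. Cold, prompt extraction with inhibitors makes selective loss of three quarters by proteolysis unlikely, and aggregation would itself point to a folding defect. Once the protein is in SDS, its original fold no longer matters to detection.

I would quote 25% of wild type (SD 10 percentage points, seven independent experiments), described as actin-normalised steady-state MLH1, with both reference variants alongside. The 95% confidence interval is about 16 to 34%, well below the Ala681Thr value. The likeliest reading is a substantially destabilised protein, more severely affected than your destabilised reference, which supports a damaging effect. The figure measures abundance, so it doesn't mean 25% repair activity or establish a half-life; those claims would need a repair assay or a chase.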